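Fluorescent dextran is supposed to show how a passive molecule spreads through a worm embryo. For unknown reasons, it concentrates around the division spindle, so a protein that also concentrates there can seem unenriched when measured against it.

A neutral insert should likewise mark zero in an RNA splicing reporter. If it contains an unnoticed suppressing motif, real suppressors score as inactive. Each yardstick carries the very property that it is used to measure.

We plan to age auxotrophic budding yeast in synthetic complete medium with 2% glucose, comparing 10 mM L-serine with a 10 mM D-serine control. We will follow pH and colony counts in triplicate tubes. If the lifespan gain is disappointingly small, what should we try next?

A small gap above a treated baseline can mean that both groups improved.

| System | Yardstick | What it conceals |
|---|---|---|
| Embryo | Dextran | Enrichment |
| Reporter | Neutral insert | Suppression |
| Yeast | D-serine | Part of L-serine's benefit |

Abandoning serine would therefore be premature. D-serine itself prolongs survival at 10 mM, without changing pH or replacing L-serine nutritionally. This unexplained benefit is absent at 5 mM, levels off from 10 to 30 mM, and stays below L-serine's. Those thresholds rest on one strain.

Repeat with untreated tubes and both isomers at 5, 10, 20 and 30 mM. Measure each isomer's benefit from the untreated baseline, and use the gap between isomers only to judge stereospecificity, dose by dose.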